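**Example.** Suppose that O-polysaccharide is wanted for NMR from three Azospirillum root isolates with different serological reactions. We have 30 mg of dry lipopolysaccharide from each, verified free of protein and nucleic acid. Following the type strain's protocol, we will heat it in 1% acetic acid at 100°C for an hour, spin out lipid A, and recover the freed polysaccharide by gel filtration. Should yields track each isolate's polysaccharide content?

The familiar worry, starting weights inflated by protein or nucleic acid, is answered by the purity checks. Less conspicuous is a fixed incubation borrowed from a relative. Anything that reacts more slowly gets stopped early, and slowness is then misread as scarcity or inactivity. Thus an antibody that blocks the human cell-death protein BAK after incubation on ice can seem inert against mouse BAK, which it binds more slowly.

Here, a slowly cleaving isolate would keep its polysaccharide tethered to lipid A and appear sugar-poor.

In lipid A preparation with acid and SDS, a treatment adequate for several strains can fail on another of the same species. For this detergent-free procedure that remains a suspicion, which a gel can settle. Silver-stain equal amounts of untreated material and whole pilot hydrolysate, including the type strain. A residual ladder fainter than tenfold-diluted starting material suggests at least 90% cleavage. If more survives, try 2% and then 4% acid, sampling hourly for four hours, and adopt the mildest treatment that works. Since acid can also damage sugars, compare any escalated product's spectrum with that of an independent preparation hydrolysed by a second method.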